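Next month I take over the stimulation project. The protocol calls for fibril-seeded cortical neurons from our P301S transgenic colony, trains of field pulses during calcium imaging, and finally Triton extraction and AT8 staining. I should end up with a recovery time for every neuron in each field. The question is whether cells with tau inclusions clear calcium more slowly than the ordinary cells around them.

Are the surrounding cells ordinary, though? In cultures like these, seeding brings widespread diffuse and punctate AT8, and extraction removes it while leaving inclusions. It might be early pathology or a response to stress or altered firing, and whether it does damage is an open question. Still, if both groups recover slowly, I'd miss much of the effect.

So my priority is plating unseeded P301S neurons, plus non-transgenic ones with and without fibrils.

Not every lab sees the same thing, so I need a trial stain. I'll extract half my seeded and unseeded P301S replicates and fix the others before permeabilising. Then I'll verify inclusions and measure AT8 blind in cells without them.

A seeding effect larger than the replicate spread means I skip extraction and try a separate diffuse class, knowing that grouping is unvalidated. Without one, I'll just mark inclusions with pFTAA.

Neighbours earn control status only by matching unseeded P301S cells in staining and recovery time. Until they do, the unseeded cultures are my baseline.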